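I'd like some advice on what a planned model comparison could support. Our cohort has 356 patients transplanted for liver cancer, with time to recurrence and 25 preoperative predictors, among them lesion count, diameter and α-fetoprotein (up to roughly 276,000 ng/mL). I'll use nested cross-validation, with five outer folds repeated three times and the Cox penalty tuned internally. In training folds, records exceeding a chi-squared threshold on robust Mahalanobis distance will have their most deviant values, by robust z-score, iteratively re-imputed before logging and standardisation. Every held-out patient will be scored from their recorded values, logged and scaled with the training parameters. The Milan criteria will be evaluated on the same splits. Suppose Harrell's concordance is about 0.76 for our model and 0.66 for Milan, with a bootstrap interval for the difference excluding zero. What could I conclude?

You could conclude that, on internal validation, your model ranks patients by recurrence risk better than the Milan criteria in this population. Among comparable pairs of patients, it gives the higher risk to the one who recurs sooner about 76% of the time, against 66% for Milan, counting ties as half. A gain of 0.10 is substantial, and the interval indicates that sampling variation is an unlikely explanation.

The step worth thinking through is the outlier replacement. Because α-fetoprotein is very skewed and you screen it before logging, some true, highly prognostic values will probably be replaced with more ordinary ones. To inflate concordance, though, that procedure would have to alter or remove difficult test patients, or let their outcomes influence training. It does neither here. Replacement is confined to the training folds, and every held-out patient is scored from recorded values, so someone with 276,000 ng/mL is evaluated at that level, logged and scaled like everyone else.

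If the replacement erases useful signal or distorts a coefficient, the cost is already included in the 0.76. A different threshold might yield a somewhat better or worse model, but the estimate remains a fair assessment of the procedure you specified.

The rest of the design supports the comparison. The penalty is tuned without the outer test patients, and both methods face the same patients with the same follow-up and censoring. A gain is also plausible, since Milan reduces tumour burden to a yes-or-no classification, whereas your model grades risk continuously and adds information such as α-fetoprotein.

Report both concordances and their difference with its interval, and state that the model discriminated post-transplant recurrence better than Milan under nested cross-validation in your cohort.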